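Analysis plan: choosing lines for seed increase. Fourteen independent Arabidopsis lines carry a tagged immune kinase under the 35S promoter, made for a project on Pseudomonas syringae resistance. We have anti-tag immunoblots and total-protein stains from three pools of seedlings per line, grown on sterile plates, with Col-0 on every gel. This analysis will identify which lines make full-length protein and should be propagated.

Select the lines directly from the existing blots. Count a line as expressing if all three pools show a band of the expected size that is absent from Col-0. Divide each unsaturated band by its lane's total-protein signal, compare within gels, and propagate at least two independent positive lines.

More sampling becomes necessary when a conclusion depends on expression during infection. Within roughly a day of Pseudomonas infiltration, a 35S construct may yield less, the same or more product, with unexplained disagreement among laboratories. Induction of the native gene can also cancel a transcript advantage. These seedlings, however, grew in sterile culture, and the decision concerns only which lines make the protein. No infection enters either the measurement or the claim, so a baseline blot is adequate and no mock or inoculated groups will be added.

The chosen stocks will be recorded as expressing in seedlings. Anyone later claiming overexpression during disease should check infiltrated leaves against infected Col-0 at the times they score resistance.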